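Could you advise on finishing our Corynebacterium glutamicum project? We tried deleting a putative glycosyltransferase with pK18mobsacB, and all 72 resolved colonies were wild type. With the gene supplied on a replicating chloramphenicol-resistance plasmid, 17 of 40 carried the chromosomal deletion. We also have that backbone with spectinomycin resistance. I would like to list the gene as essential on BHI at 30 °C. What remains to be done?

You still need to find out whether the deleted strain can give up the plasmid-borne gene. A viable mutant can be missed because its wild-type siblings outgrow it or because it tolerates sucrose selection poorly. Your plasmid could have fixed either problem. Since plasmids sharing a replicon can displace each other, your second backbone provides the test.

1. Confirm the chromosomal deletion in one isolate, and check that the plasmid holds its only intact copy.
2. Clone the gene, with the same promoter, into the spectinomycin backbone. This is your positive control.
3. Split one batch of competent cells of the deleted strain. Electroporate one portion with empty spectinomycin vector and the other with an equal amount of control.
4. Plate on BHI with spectinomycin alone at 30 °C. Chloramphenicol would force the cells to keep the gene. Keep the plates well after control colonies appear.
5. Restreak colonies of all sizes, treating both sets alike, because replicating plasmids may need several rounds to segregate. Patch for chloramphenicol sensitivity. Doubly resistant clones probably retain the original plasmid.
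6. Check sensitive empty-vector clones by PCR and Southern blot to exclude an intact copy anywhere.
7. Compare verified replacements per microgram, calculated as transformants × fraction verified ÷ micrograms of DNA.

Similar yields mean that the gene is dispensable under these conditions, and the empty-vector clones are your knockout. Passage them without antibiotic, screen for plasmid loss, measure growth and complement any defect.

If only the control displaces the resident plasmid, essentiality is well supported, and regulated depletion can corroborate it. If nulls are very rare, sequence them for suppressors. If neither plasmid displaces it, the test says nothing, and you should turn to depletion.

Meanwhile, report your counts and say that deletion was recovered only with a second copy present, with essentiality still to be tested.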